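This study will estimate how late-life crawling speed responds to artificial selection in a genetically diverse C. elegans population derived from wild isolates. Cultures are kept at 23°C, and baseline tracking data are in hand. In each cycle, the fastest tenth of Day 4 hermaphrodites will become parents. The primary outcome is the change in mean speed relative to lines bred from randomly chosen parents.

Ordinarily, sperm-depleted parents would simply be mated and kept away from FUdR, but that can forfeit offspring, because brief early exposure can raise late mated fertility. All lines, including controls, will therefore receive 25 µM FUdR from 48 to 72 hours after egg preparation, then move to drug-free plates. Chosen parents will meet Day 1 males from their own line on Day 4. The benefit is unverified in these backgrounds, so we will first count viable progeny with and without the pulse and males, and adopt it only if it helps.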